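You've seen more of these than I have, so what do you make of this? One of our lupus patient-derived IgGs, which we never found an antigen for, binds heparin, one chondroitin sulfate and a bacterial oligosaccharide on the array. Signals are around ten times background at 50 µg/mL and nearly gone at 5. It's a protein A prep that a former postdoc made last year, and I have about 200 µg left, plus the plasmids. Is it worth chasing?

It's worth one fresh prep and a few ELISAs, but probably not a glycan project yet. Heparin and chondroitin sulfate are both polyanions, and weak binding at 50 µg/mL (about 330 nM) looks more like charge recognition than fine specificity. Check whether the bacterial oligosaccharide carries phosphate or acidic sugars such as Kdo too.

There are three explanations I would consider.

1. The prep is damaged, in which case fresh monomer will lose the signal. Acid elution or freezing in plain PBS can make IgG sticky even when analytical SEC looks normal. Your pattern fits, since acid damage can create binding to highly charged glycosaminoglycans, and either stress to some Kdo glycans. Check how it was eluted and stored.

2. It is a cationic, anti-DNA or polyreactive antibody. Heparin cross-reactivity is well known among lupus anti-DNA antibodies, so this could lead you to the missing antigen. Look for arginines in the CDRs, particularly heavy chain CDR3.

3. The prep carries chromatin from the producer cells. This can survive protein A purification, and its histones can bridge the antibody to polyanions. Bound chromatin might also have masked the antigen in earlier screens.

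I would transfect 30 to 50 mL and harvest while viability is high. Treat the supernatant with nuclease, wash the protein A column with 1 M NaCl, elute straight into neutralizing buffer, and collect the monomer by SEC. Test it unfrozen, and add 0.2 M trehalose to any aliquots you freeze. Prepare and store an irrelevant isotype-matched IgG alongside it, and save the old 200 µg for comparison.

Titrate old and new preps in threefold steps from 100 µg/mL against heparin, dsDNA, nucleosomes, insulin and LPS. Repeat the heparin binding in 300 mM NaCl and with DNA as a competitor, and add HEp-2 staining if that hasn't been done.

If only the old prep binds, drop the glycan hits. If the clean prep binds nearly everything and the control doesn't, call it polyreactive. If it prefers DNA or nucleosomes, follow that as the likely autoantigen. I would spend more slides only if glycan binding survives cleanup and is selective over similarly charged structures. The most interesting outcome would be reproducible binding to a neutral bacterial oligosaccharide, which I would confirm by soluble inhibition and binding to the organism itself.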